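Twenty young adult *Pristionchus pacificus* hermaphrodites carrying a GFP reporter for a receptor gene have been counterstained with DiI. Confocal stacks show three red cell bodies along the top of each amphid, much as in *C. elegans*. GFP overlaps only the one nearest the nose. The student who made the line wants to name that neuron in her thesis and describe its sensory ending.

Locate ADL by its axon before naming the green cell. It alone skips the amphid commissure, joining the nerve ring from the side and forking dorsally and ventrally.

The reason lies in how the picture forms. A red cell body records dye uptake, which can change between homologs. ASI fills in *C. elegans* but stays dark in *P. pacificus*, where the putative ADF fills instead. Subtracting a cell at the back and adding one at the front leaves a row of three, but moves ADL from second place to third. The familiar ASK, ADL, ASI thus becomes ADF, ASK, ADL.

It follows that the GFP cell, two places ahead of ADL, is probably ADF. Test this in two ways. In nontransgenic siblings, DiO should fill only the last cell of the row, plus the more ventral ASJ. A distinguishable *Ppa-odr-7* reporter should overlap the GFP cell.

Then look for two cilia on a swollen base about 14 µm from the nose tip. Write "putative ADF" in the thesis, as this homology rests mainly on that shape.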